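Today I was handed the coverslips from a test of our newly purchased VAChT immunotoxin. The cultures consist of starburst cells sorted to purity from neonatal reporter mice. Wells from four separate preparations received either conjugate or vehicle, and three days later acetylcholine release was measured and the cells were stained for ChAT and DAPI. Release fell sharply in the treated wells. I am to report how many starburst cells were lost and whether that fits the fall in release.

Could the death of some other cell be behind this? In an injected eye I would have to ask, because selective staining does not guarantee selective killing, and horizontal cells can disappear along with the target. That would mean vertical sections and a marker such as calbindin. These wells hold only sorted starburst cells, though, so there is no second population to lose. Ordinary target counts will do.

I will code the coverslips, sample the same field positions on each, and count ChAT-positive cells with intact nuclei. I will also total the intact DAPI nuclei, which tells me whether cells have gone or merely lost ChAT expression. Within each preparation I will average the wells and calculate loss as 1 − (treated density / vehicle density), giving four replicates.

Then I will set the fractional fall in release beside the fractional cell loss. If they agree, cell loss is enough to account for it. If release fell further, the survivors may be impaired too. I will write this up as a result for these cultures.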